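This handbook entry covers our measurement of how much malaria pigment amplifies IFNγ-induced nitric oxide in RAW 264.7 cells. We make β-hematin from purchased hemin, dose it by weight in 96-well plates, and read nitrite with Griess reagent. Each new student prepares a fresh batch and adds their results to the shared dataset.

1. Gently stir 500 mg hemin into 100 ml degassed 0.1 M NaOH for 30 minutes. Continue stirring while dripping in propionic acid over 20 minutes to about pH 4. Rushing favors nanocrystals, which can amplify nitric oxide around threefold where parasite-sized crystals give twofold.

2. Leave unstirred for 18 hours at 70°C, because hotter annealing also favors nanocrystals.

3. Remove residual heme with three 3-hour washes in 0.1 M sodium bicarbonate, alternating with water, then three methanol and water cycles. Vacuum-dry over phosphorus pentoxide.

4. Reject any batch lacking uniform 0.8–1.0 µm crystals by scanning electron microscopy, or Cu Kα (031) and (131) peaks about 0.3° wide at half height, allowing for instrument broadening. This check matters most, as infrared passes every size.

5. Apply 5, 25 and 50 µg/ml with and without 100 U/ml IFNγ. Express 24-hour nitrite relative to IFNγ alone, since crystals by themselves should add none.

6. Include natural pigment at matching heme doses. It may be stronger than synthetic material, but the evidence is too limited to assume either direction.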